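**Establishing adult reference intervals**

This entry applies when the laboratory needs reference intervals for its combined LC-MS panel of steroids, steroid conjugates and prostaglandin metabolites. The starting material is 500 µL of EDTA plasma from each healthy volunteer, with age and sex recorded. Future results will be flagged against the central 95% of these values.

Digest with proteinase K before removing protein. Direct precipitation can discard bound analyte and pull the limits downward, and phosphoric acid pretreatment can itself reduce recovery.

1. Mix in internal standards for 5 minutes at 4 °C so that they follow subsequent losses.
2. Bring samples to 0.4 mg/mL proteinase K and 5 mM CaCl2, and shake for 15 minutes at 37 °C to break down carrier proteins.
3. Add 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol. Shake, then centrifuge at 3,200 × g, each for 10 minutes at 4 °C. This protects the column.
4. Dilute the supernatant to 25% methanol so that conditioned HLB retains the analytes.
5. Load, wash away salts with water and then 5% acetonitrile, and elute with acetonitrile.
6. Before setting limits, compare endogenous yields from digested and undigested pools, because independent confirmation is lacking. Check background with an enzyme blank and accuracy with reference plasma.

Label the intervals as total concentrations, since free hormone is not measured.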